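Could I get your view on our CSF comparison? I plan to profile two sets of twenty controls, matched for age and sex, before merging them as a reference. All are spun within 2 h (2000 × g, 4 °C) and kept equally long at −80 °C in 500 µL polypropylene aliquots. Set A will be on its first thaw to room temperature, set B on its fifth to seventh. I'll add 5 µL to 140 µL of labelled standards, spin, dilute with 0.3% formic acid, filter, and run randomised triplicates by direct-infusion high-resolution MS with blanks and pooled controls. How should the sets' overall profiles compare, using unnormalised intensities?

A misleading merged reference would most plausibly trace back to thaw history, because blanks, pooled controls and standards added at extraction cannot see changes that occurred earlier in the tube. The question is whether four to six extra thaws could move enough features to rival the differences between donors.

Promptly spun CSF offers little machinery for that. It is essentially cell-free and has less than a hundredth of the protein of plasma, with correspondingly limited enzyme activity. The extra thaws add perhaps a few hours in the liquid state, and major constituents such as glucose, lactate, creatinine and most amino acids tolerate this well. Loss of carbon dioxide raises the pH, and labile compounds such as ascorbate, thiols and some catechols may decline. These are a small minority of features, whereas shifting the overall profile would require widespread changes approaching the between-person variation, which is roughly tens of percent.

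Unnormalised intensities could also expose a shared physical change, such as evaporation or altered ion suppression, to which direct infusion is sensitive. However, even a 10% concentration increase would require losing 50 µL from a capped 500 µL aliquot, which is unlikely. The salts that dominate suppression survive thawing unchanged, provided that tubes are mixed before sampling, and both sets are diluted about thirtyfold or more. Randomisation spreads instrument drift across both sets, and the labelled standards would reveal any systematic difference in response.

The two sets should therefore have closely similar overall profiles, overlapping in principal component analysis, with comparable total intensities and most feature ratios near one. Donor differences and analytical noise should outweigh thaw count. Merging them as a general reference is reasonable if that overlap is seen, with set A alone used for any individual labile metabolite that shows a consistent shift.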